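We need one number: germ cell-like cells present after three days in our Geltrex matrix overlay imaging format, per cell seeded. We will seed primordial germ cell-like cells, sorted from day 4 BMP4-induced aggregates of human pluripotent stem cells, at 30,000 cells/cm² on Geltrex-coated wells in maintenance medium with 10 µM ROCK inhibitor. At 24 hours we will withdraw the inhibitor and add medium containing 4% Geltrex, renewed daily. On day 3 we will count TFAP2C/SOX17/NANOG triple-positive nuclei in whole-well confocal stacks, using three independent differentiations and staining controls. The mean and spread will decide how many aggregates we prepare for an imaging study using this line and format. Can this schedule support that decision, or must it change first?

Your number has to predict what the imaging study will get from each seeded cell, so what matters is whether anything separates this pilot from that study.

Sorting stress, failed attachment and withdrawal of ROCK inhibitor could all cost cells, while division could add some. The overlay also arrives just as the inhibitor leaves, so their effects cannot be separated. That would matter for a claim about survival or the benefit of Geltrex, but you want net yield, and the study will use the same line and format. Those gains and losses belong in your number, as does any loss of germ cell identity.

The count itself could mislead if cells clustered, gathered at the edge or moved up into the matrix, but whole-well stacks cover those positions, and nuclear markers help separate neighbours. Antibody access is another possibility, although 4% Geltrex contains well under a milligram of protein per millilitre, making it a slight barrier compared with a solid gel, and you have staining controls. Cells loose enough to leave with a medium change would be lost to the imaging study too.

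Contaminants from the sort might expand over three days. However, residual pluripotent cells should lack SOX17, and endoderm should lack TFAP2C, so neither should pass the triple stain. Because you divide by cells seeded, their growth cannot distort the denominator either.

That leaves precision and the conversion to aggregates. Three differentiations give only a rough estimate of spread, but they sample the batch variation you will face, and a rough estimate is enough for a preparation you can round upwards. The conversion also uses sorted cells per aggregate, which follows from the same three sorts without another experiment. Dividing the cells you need by the day 3 yield, and then by that sort yield, gives the aggregate number, with the spread setting your margin.

The schedule measures the quantity your decision depends on, so go ahead as planned.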